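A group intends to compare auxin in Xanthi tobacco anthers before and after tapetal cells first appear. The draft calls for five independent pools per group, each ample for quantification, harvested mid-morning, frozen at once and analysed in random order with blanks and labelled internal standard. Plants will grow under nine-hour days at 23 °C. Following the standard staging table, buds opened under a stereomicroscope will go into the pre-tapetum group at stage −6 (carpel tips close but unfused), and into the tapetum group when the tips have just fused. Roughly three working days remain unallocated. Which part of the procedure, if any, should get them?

An anther in one of these buds grows under nine-hour days, is exposed under the microscope one morning, and is frozen moments later. Cutting and lamp heat could disturb its auxin, but immediate freezing leaves little time for that, and the fixed harvest hour limits daily variation. During extraction, the labelled standard tracks its losses. At the instrument, blanks reveal carryover and random order keeps drift from favouring either group. With five ample pools each, extra material is unlikely to be the best use of the time.

But what decided which tube that anther entered? Someone looked at the carpels. Nobody saw the anther wall, where cells were dividing and differentiating in a separate organ, and a stereomicroscope cannot show whether a tapetal layer has formed inside it.

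Must those cells wait for the carpel tips to fuse? They need not. The table records that events coincide in the material used to construct it, and their relative timing may shift with cultivar, day length and temperature. Nothing in the draft establishes that timing for Xanthi under these conditions. A small offset would hardly matter for widely separated stages, but these groups sit immediately on either side of one landmark.

An anther beside unfused carpels might therefore already contain tapetal cells, or one beside newly fused carpels might still lack them. Either would yield a perfectly good auxin measurement under the wrong label. Replication would repeat the error, and grinding would destroy the evidence. The table may well hold, but this risk bears directly on the question being asked.

Give the three days to checking the staging by histology before harvesting the pools. Take about ten buds per group from several plants grown as planned, plus some slightly younger and older ones, record carpel state and bud length, and examine stained transverse anther sections using a rapid embedding schedule. If tapetum is absent before fusion and present just after, proceed as drafted. If it is not, move the collection windows to the bud lengths that the sections show to bracket its appearance.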